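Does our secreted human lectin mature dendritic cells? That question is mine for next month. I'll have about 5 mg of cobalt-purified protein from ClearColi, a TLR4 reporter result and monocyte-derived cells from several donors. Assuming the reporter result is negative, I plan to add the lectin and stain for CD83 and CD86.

A modest rise would be ambiguous, because untreated ClearColi protein can lift both markers despite passing a TLR4 test. Making the lectin in HEK293 cells would avoid that background. For this batch, I'll budget for polymyxin B resin.

Above all, I need the right detector. THP-1 reporters with TLR4, MD2 and CD14 added respond strongly to the background, and resin takes away much of that response. Their parent is a poor stand-in, however well it sees synthetic TLR2 ligands.

I'll dialyze into pH 7.4 phosphate with 150 mM NaCl and save an aliquot. Then 1 mg in 1 ml will rotate for 8 hours at room temperature with 200 µl of resin, prewashed twice in endotoxin-free PBS. With the beads out, I'll check recovery and sugar binding. Both samples go onto the engineered reporters at the same concentration, beside buffer, ultrapure LPS and lipopeptide.

This rests on one protein and one clone, and dendritic cell responses after treatment remain unknown. If my untreated lectin is active, I'll treat the batch, retest and check donor cells. If activity persists, I'll make the HEK293 version.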